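A flat optical density curve seems to say that bacteria have failed to grow. In brown wood hydrolysate, that can be wrong. Cells can lighten the liquid, probably by degrading its components, and the lost colour cancels their added cloudiness. Subtracting each culture's own cell-free liquid separates the two. Any optical reading pools whatever contributes at its wavelength.

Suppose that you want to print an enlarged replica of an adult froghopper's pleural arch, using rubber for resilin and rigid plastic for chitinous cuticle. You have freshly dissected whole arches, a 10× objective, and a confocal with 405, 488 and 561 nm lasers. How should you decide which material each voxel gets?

Resilin's natural blue glow is the tempting guide, but it is another pooled reading.

| Part | Culture | Arch |
|---|---|---|
| Reading | Optical density | Blue light at 405 nm excitation |
| Target | Cells | Resilin |
| Other contributor | Coloured medium | Fluorescent cuticle |
| Likely error | Growth missed | Resilin overcounted |

The direction differs because the medium's contribution fades, whereas the cuticle's simply adds. Your replica would tend to contain too much rubber. The remedy differs too, since you cannot spin the materials apart and keep their shape.

Blue confocal autofluorescence cannot adequately sort this structure, but a dye is known to do so. Stain overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, then dehydrate and clear. Record resilin with 488 nm excitation and 520–580 nm emission, suppressing the cuticle's weaker glow with an offset chosen on an unstained arch. Record cuticle with 405 nm excitation and 410–465 nm emission. Assign rubber to the stained voxels first, and plastic to the blue voxels that remain.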